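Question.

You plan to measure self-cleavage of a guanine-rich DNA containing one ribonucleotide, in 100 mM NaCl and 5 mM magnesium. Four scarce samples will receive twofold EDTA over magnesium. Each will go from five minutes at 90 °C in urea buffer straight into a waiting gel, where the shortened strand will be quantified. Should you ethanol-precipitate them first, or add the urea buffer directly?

Model answer. Heating RNA linkages with magnesium raises fears of hydrolysis, but the excess EDTA limits that.

More relevant is that product is recognised only by position, where other material could inflate it. Arginine reads high in chromatography for this reason, when a substance probably released from glass vials emerges with it. Here, salt can let uncut guanine-rich strands fold and run as product even in urea, which is how non-catalysts overrun selections.

However, heating melts the fold, and it needs some minutes of cooling to form again. These samples get no such interval, and immediate loading prevents the folded band even with salt present. Precipitation would only cost time and scarce material. Add the urea buffer directly to the quenched samples, heat and load each as planned, and quantify the bands normally.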